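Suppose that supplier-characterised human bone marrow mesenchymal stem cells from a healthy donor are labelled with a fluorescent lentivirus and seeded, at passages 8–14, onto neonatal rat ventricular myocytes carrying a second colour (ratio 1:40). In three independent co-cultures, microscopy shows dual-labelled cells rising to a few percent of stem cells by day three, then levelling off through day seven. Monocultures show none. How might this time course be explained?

Let's imagine that we call this fusion and later prove wrong. Where would the error have entered? Monocultures exclude autofluorescence and bleed-through, but cannot reveal anything that requires both cell types. The unchecked step is therefore equating two colours with one fused cell, when we might be seeing overlapping cells or engulfed debris.

How likely is that to explain the whole curve? Overlap should appear soon after the cells spread and tend to grow with crowding, while debris gives spots instead of a filled cytoplasm. Either could add some counts, but microscopy can usually distinguish them from two colours sharing one outline. Optical sections showing a human and a rat nucleus in one cytoplasm would confirm it.

We could also have an unusual donor, since repeating co-cultures doesn't test that. Donor and these fairly late passages could well move the plateau's height. To overturn the explanation, however, these characterised cells would have to behave in a fundamentally different way from other marrow stem cells, and nothing here suggests that. We simply shouldn't treat a few percent as universal.

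Now let's draw the curve as hybrids formed, minus hybrids lost, divided by all stem cells. It rises while fresh contacts produce fusions, and flattens when formation slows enough merely to offset losses and division of unfused cells.

Our likeliest reading is real fusion occurring mainly in the first three days, with hybrids then persisting. Either a small fusion-competent subset is used up, or the permissive period ends as the culture matures. Time-lapse imaging would separate these early events from continuing turnover.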